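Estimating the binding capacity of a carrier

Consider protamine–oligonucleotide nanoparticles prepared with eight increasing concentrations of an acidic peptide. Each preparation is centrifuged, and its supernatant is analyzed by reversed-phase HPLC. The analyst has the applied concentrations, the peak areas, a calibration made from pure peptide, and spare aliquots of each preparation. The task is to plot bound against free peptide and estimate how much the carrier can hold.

Both axes depend on the free concentration, so the calibration must be secured before any fitting. An acidic peptide can remain partly in the chromatograph and elute one injection later, particularly at high concentration with little protamine. A stronger gradient may not prevent this. Pure standards can thus lose material that supernatants, with their residual protamine, do not.

Subtraction magnifies the error. If standards alone lose a tenth of their signal, a true bound fraction of one quarter appears as about one sixth. The points near saturation, where much of the peptide is free, are especially vulnerable, and these determine capacity. The remedy is to put enough protamine in every vial.

1. Remove the particles first, so that binding cannot change. Start with two spins of two hours at about 21,000 g and 4 °C, moving the supernatant to a fresh tube between them.
2. Prepare independent duplicates of at least four standards in water.
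3. Add 10 µL of 1.5 mg/mL protamine to 190 µL of every standard and supernatant, whatever it already contains. This supplies 75 µg/mL.
4. Inspect for turbidity. If a precipitate forms, try acidifying fresh aliquots before spiking, and revalidate.
5. Separate on C18 with 0.075% TFA and roughly 3.5–66.5% acetonitrile over 15 minutes, reading at 215 nm. Bracket the samples with standards. Protamine must not overlap the peptide peak.
6. Inject the top standard spiked and unspiked, with a protamine-only blank after each. Negligible peptide should follow the spiked one.
7. Establish that area is constant from the spike level to the highest expected total protamine, and check recovery from a real supernatant. Persistent carry-over or rising area calls for a larger spike.
8. Calibrate with pre-spike concentrations, calculate bound = applied − free, and fit the binding curve.

Support for this remedy is qualitative, confined to one peptide and system, and its mechanism is unproven. Steps 6 and 7 are therefore essential.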